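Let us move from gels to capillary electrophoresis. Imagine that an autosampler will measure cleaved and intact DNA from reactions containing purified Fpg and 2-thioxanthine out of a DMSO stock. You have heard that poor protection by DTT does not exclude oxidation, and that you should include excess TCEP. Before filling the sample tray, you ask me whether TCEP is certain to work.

Expect it to prevent most of the inhibition, though I would not promise every last percent. Changing the detector leaves the chemistry in the tube alone. A disulfide from the stock oxidises Fpg's zinc finger and the zinc comes out. At 10 mM compound, an equal amount of thiol buys you only about a twofold slowing at best, for reasons that remain unsettled. TCEP reduces the disulfide essentially irreversibly.

Amount and order matter, because you are preventing damage. Put 1 mM TCEP with 0.2 mM compound, and only then add enzyme. Run compound alone, solvent alone and TCEP alone beside it.

Your DNA peaks cannot tell you that the finger was the target, since TCEP can also protect enzymes without cysteines. So follow zinc release with the dye PAR at 500 nm, compare rates with and without thiol, and measure the protein's mass. Send the stock for LC-MS too. You should find disulfide, a damaged finger and a product peak largely preserved by TCEP. Then report oxidative inactivation by the stock's disulfide.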